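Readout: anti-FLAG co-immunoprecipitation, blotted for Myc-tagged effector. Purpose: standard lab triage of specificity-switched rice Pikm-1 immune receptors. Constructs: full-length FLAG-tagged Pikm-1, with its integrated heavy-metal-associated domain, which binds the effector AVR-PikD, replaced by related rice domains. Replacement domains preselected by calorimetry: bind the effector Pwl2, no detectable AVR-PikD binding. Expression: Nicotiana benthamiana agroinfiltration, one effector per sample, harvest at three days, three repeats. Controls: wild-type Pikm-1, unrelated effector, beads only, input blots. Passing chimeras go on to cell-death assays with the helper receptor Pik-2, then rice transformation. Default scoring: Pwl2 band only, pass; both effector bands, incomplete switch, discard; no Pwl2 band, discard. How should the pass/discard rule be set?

The Pwl2 half of the rule looks reasonable. Beads only and the unrelated effector cover general stickiness, inputs expose failed expression, and with one effector per sample there's no competition for the receptor. Pik-2 only comes in later, so helper-dependent cell death shouldn't destroy the best binders before harvest.

Now, what would an AVR-PikD band mean? Calorimetry can miss affinities around 100 µM, and if overexpression gave, say, 1 µM effector, about 1% of the receptor would be occupied. A blot might see that, although such a weak complex should mostly fall apart during minutes of washing. So residual binding to the replacement domain alone isn't an especially good explanation for a clear band.

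But the calorimetry tested a domain of roughly 80 residues, and we're pulling down a receptor of over 1,000. More than nine-tenths of the bait was never screened, and it comes from a receptor adapted to AVR-PikD. Any contacts there, perhaps stabilised by receptor clustering, could retain that effector even after a perfect domain switch. Would the controls tell us? Wild-type Pikm-1 binds through its own domain anyway, and the unrelated effector and beads would both stay clean. So they wouldn't.

That matters because every chimera shares the same backbone, so the default rule could throw out the whole set for an association that never triggers immunity. Keeping a doubtful one costs only a few infiltrations in an assay you already run, well before rice transformation.

I'd therefore pass every chimera with a Pwl2 band above the controls, whether or not AVR-PikD comes down, and discard those lacking it despite good inputs. Then test each effector in the Pik-2 cell-death assay, and transform the chimeras that respond to Pwl2 but not to AVR-PikD.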